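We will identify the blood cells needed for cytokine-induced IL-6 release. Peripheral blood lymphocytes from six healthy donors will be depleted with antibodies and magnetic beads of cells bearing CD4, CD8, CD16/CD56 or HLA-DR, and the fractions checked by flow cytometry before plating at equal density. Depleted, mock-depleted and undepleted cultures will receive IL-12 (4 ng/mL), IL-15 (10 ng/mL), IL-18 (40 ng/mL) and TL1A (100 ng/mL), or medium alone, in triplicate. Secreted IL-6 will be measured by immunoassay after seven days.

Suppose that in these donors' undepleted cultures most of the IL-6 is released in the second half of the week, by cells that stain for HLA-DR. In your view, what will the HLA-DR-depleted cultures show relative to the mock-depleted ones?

The HLA-DR-depleted cultures may well release substantial IL-6, possibly as much as the mock-depleted ones, so I would not count on the loss that the staining seems to predict.

The beads remove cells bearing HLA-DR on day 0, mainly B cells, residual monocytes, dendritic cells and already activated lymphocytes. But HLA-DR is also an activation marker, and IL-12, IL-15 and IL-18 induce it on NK cells and some T cells within days. The depleted cultures will therefore probably contain HLA-DR-positive cells again by the second half of the week, just when most IL-6 is released. If the producers arise from those initially negative cells, depletion will leave them in place. IL-6 should fall sharply only if the producers, or helpers they require, were positive from the start. Late staining cannot distinguish these cases, and the purity check before plating will miss the change.

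Restain the depleted cultures around days 3, 5 and 7 for HLA-DR, lineage markers and intracellular IL-6. Undiminished release would show only that the initially HLA-DR-positive cells are dispensable.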